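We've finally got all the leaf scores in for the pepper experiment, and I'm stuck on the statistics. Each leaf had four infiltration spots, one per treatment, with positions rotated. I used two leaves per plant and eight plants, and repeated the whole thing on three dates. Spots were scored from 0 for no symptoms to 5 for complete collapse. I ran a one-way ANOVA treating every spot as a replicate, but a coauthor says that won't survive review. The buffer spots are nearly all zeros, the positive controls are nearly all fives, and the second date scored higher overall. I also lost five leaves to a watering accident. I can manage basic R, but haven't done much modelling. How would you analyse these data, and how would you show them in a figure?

I'd use an ordinal mixed model. Your coauthor is right, because the scores are ordered categories and spots on one plant aren't independent.

1. Make one row per spot, with unique plant and leaf IDs and score as an ordered factor. Keep the surviving leaves, since the model tolerates imbalance, and report the five losses.
2. Plot the controls but leave them out of the model, because nearly constant scores can destabilise the estimates.
3. With the ordinal package, fit `clmm(score ~ treatment + date + (1|plant) + (1|leaf), data = d)`. Make date a factor, which absorbs the higher second run. Drop the leaf term if its variance is near zero or fitting fails.
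4. Compare models with and without treatment using `anova()`, and report the odds ratio and 95% confidence interval. Check that the effect runs the same way on each date.
5. For comparisons with buffer, or if the model won't behave, average each treatment within each plant and use paired sign tests with Holm correction. That gives you up to 24 replicates and is easy to defend.

For the figure, use stacked bars showing the proportion of spots at each score for all four treatments, with one panel per date. Shade from light to dark, give plant and spot counts, and put a photograph of each score beside the key.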